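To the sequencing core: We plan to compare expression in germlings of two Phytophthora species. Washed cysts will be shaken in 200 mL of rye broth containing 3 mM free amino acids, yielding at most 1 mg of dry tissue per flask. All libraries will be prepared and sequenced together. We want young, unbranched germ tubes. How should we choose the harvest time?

Sequencing batch effects are the common worry, but processing everything together covers that.

Your design does resemble those in which growing cells silently use up one ingredient of a fixed supply. Oomycete mats can exhaust their amino acids and keep enlarging, distorting species comparisons unless they are staged by spent broth. That requires enough tissue to drain the pool, however. Each of your flasks holds over 8 mg of amino acid nitrogen, while your germlings, even at 10% nitrogen, will contain only 0.1 mg. Shaking also prevents local depletion.

Go ahead and stage by appearance. Examine each species under the microscope at intervals, and harvest when most germ tubes reach the same chosen length, before they branch.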